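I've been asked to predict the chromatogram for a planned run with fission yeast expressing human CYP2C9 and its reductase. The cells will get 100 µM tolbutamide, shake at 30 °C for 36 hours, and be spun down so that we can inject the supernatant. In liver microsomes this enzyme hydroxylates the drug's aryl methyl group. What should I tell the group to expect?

I'd be borrowing a product from a brief cell-free reaction to predict a long incubation in a living host. With more time and more enzymes around, a first product can become a substrate, and material tends to collect beyond whichever step cannot be reversed.

Hydroxytolbutamide is a primary alcohol, so that step would be aldehyde to acid. If I promise only the alcohol, we may underestimate turnover or blame the construct.

I know that baker's yeast with plant CYP81s can take pinoxaden to the acid within a day, leaving no detectable alcohol despite its reductases. But the enzyme responsible is unknown, and other substrates keep their hydroxylated products, so I can't say which will dominate here.

I'll name both alcohol (+15.995 Da) and acid (+29.974) as candidates, and extract the aldehyde (+13.979) too. Samples at 1, 3 and 6 hours should help reveal an alcohol that comes and goes. Any acid must beat the empty-vector background and match a carboxytolbutamide standard. If all three are absent, I'll ask for microsomes from this strain before anyone labels it inactive.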